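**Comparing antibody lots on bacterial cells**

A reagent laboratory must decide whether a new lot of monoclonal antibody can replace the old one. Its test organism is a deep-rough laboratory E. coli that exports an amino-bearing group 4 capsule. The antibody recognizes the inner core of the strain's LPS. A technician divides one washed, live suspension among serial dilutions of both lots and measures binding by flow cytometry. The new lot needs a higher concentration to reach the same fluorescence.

Binding curves like these arise when antibody occupies surface sites and remains with the cells through washing. Fluorescence therefore depends on both the activity of the antibody and the retention of its target.

Retention becomes a concern when the target is the loose, amino-bearing capsule of a deep-rough strain. That material probably detaches during handling, and treating cells with dilute formalin before the first wash can give a stronger, steadier signal. Here, however, the antibody binds the LPS core, which lipid A anchors in the outer membrane. It stays on the cells, and live staining is a sound basis for the comparison.

The analysis proceeds conventionally. Subtract the secondary-only mean from each reading, plot the result against the logarithm of antibody concentration, and fit a sigmoidal curve for each lot. If the slopes and plateaus agree, the relative potency of the new lot is the old lot's half-maximal concentration divided by the new lot's. Repeat with fresh cultures and dilutions. A reproducible shift toward higher concentrations indicates lower binding activity, which is judged against the laboratory's acceptance range.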